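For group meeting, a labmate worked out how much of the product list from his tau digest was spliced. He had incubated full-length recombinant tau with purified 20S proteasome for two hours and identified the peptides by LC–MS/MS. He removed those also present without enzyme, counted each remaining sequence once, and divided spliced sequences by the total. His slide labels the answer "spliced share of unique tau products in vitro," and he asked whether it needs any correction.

His calculation can stand. Trouble arises when short synthetic peptides substitute for a protein. Their artificial ends inflate the share, because products retaining an end are spliced far more often than internal ones, and their synthesis impurities can be cut into false spliced products.

He digested the whole recombinant protein, so its ends belong to the molecule he is describing and no chemical synthesis was involved. He should present the overall ratio with his search settings and keep the label, which correctly limits the claim to unique products.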